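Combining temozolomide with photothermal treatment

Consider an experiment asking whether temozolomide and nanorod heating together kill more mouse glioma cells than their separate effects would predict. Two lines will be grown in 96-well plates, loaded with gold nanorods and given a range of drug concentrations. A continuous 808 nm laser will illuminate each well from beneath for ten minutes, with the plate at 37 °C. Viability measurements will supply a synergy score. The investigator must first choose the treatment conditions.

The interpretation depends above all on a laser power that spares cells lacking nanorods. Otherwise, an apparent interaction between drug and particles could be an interaction between drug and laser injury.

Choosing this power at room temperature is convenient but unreliable. In at least some mouse glioma cultures, viability withstands several watts on the bench, yet falls at 37 °C with as little as a third of that power. Checking the medium with a probe does not rescue the shortcut, because the bench rise is only around 2 °C even at the higher setting. The reason for the difference has not been established, but a suitable power can be found directly.

First, seed both lines without particles at the density intended for the combination experiment. Bring them to 37 °C using the same holder, lid, medium volume and beam position that treatment will require.

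Second, expose separate replicate wells to powers from 0.5 to 2.5 W in half-watt steps, each for ten minutes. Keep unirradiated wells under the same conditions for equally long. This range is a starting point for the arrangement described, and a different beam or heater needs its own.

Third, read viability at 24 hours. After subtracting blanks, divide each irradiated signal by the mean unirradiated signal for that line, and plot the result against power.

Fourth, identify where each curve begins to fall and choose a setting below the lower of the two points. The margin can be as small as half a watt.

Finally, check that loaded cells respond at this setting. Modest power can kill nearly all nanorod-loaded cells, leaving no room to detect synergy, so reduce the nanorod concentration if necessary to obtain partial killing.

Run the temozolomide series at that fixed power, with untreated, laser-only, nanorod-only, drug-only and drug-plus-laser wells beside the photothermal and combined treatments.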